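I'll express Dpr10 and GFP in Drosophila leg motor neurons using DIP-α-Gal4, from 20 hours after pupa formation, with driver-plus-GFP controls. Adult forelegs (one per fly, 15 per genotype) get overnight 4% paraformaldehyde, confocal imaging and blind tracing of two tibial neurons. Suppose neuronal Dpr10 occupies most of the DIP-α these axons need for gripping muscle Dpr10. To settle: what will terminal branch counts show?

I start with what the grip does. DIP-α on these axons binds muscle Dpr10 to stabilize terminal branches as they form. If neuronal Dpr10 occupies most of it, the axons should still reach their muscles, but fewer exploratory branches will be retained. Expression from 20 hours after pupa formation should be early enough, since a lag of several hours is short beside the following day or two of branch development. Dpr10 binding between neighbouring axons wouldn't replace attachment to muscle.

I wonder whether simply loading the neurons with a surface protein could reduce branching. To account for a marked loss, it would have to seriously disturb secretion or growth. Fly motor neurons generally tolerate Gal4-driven membrane proteins well, so I think that is unlikely to dominate, and it wouldn't reverse the predicted direction. General toxicity would also tend to produce stunted or unhealthy axons beyond the terminals. A Dpr10 variant unable to bind DIP-α, expressed at a similar level, would be useful for attributing the effect to binding, but the prediction doesn't depend on it.

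I also consider the driver. DIP-α is X-linked, and a Gal4 insertion that disrupts it would leave males without functional protein, so the controls would already lack branches. That only matters with such an allele in hemizygous or homozygous flies. Using heterozygous females in both groups avoids it, and the driver-plus-GFP control accounts for the reduced gene dose.

I expect clearly fewer terminal branches in the Dpr10-expressing flies than in controls, resembling partial to strong DIP-α loss of function. Axons should generally arrive at the right region but carry sparse arbors, with some lacking terminal branches altogether. The two tibial neurons may differ in severity, depending on how much free DIP-α remains and how much each needs, so I would report their counts separately.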